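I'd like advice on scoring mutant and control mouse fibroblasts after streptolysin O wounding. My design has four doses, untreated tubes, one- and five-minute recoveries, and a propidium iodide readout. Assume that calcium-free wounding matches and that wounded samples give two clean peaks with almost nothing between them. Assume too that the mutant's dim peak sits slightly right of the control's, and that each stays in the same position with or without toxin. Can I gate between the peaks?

Yes. That gate misleads when wounding pushes the dim peak rightward, so that cells which are probably only partly sealed get counted as repaired. Labs vary in whether they see this, and the check is to overlay each line on its own untreated sample.

In your case, those peaks coincide. The mutant's offset exists without toxin, which makes it baseline fluorescence, and the valley gate rightly ignores it. Match the baselines by referring each line to its untreated tube, gate in the valley, and compare bright fractions across your four doses with the usual five-minute recovery.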